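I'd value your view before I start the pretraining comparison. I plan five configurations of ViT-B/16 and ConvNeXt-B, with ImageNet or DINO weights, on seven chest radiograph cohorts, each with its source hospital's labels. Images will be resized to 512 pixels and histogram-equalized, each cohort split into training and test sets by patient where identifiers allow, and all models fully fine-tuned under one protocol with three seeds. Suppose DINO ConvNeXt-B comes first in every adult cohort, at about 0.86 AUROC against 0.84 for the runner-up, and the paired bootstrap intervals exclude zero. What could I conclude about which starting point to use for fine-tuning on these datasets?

Let's start with what we're measuring: how well each starting point predicts a hospital's labels on held-out images from that hospital, after the same fine-tuning. That matches our question closely, so we need to ask whether anything could manufacture a consistent lead of 0.02.

One candidate is that training and test images share scanners, protocols and labelling habits. A model could learn that portable films mean sicker patients, or that a chest drain means pneumothorax, and histogram equalization won't remove those cues. They may well raise the absolute scores. But all five configurations see the same cues, so to explain the ranking, one would have to exploit them better by about 0.02 in every adult cohort, despite differences in equipment and labelling. That seems unlikely to be the whole story. Even if it contributed, the winner would still predict these datasets' labels best. It would matter much more if we were claiming transfer to a new hospital.

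Next, where identifiers are missing, a patient could appear on both sides of the split, which might reward memorization. That can't explain a lead that also appears in the cohorts split by patient, so we can let those carry the argument.

Finally, a single protocol might suit one architecture better than another. Separate tuning could shift the margin, so our claim belongs to this training recipe, which is a normal scope for a controlled comparison.

So we can conclude that DINO ConvNeXt-B is the best of these five starting points for full fine-tuning on these adult datasets, at 512 pixels under this protocol, with an advantage of about 0.02 AUROC. We should use it as the default there. Any paediatric cohort needs to be read from its own results, and we wouldn't present 0.86 as the expected performance at another hospital.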